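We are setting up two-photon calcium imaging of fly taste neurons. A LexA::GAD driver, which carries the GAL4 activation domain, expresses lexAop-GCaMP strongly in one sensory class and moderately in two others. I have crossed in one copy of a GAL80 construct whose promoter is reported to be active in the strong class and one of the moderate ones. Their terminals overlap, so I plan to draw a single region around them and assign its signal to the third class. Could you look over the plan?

It is customary to treat every class covered by the GAL80 promoter as switched off, but that can overstate what you have removed. GAL80 inhibits LexA::GAD by binding its activation domain, just as it does GAL4. Your strongly driven class may have more activator than one copy can block, and its terminals would then contribute to your signal.

1. Check for the promoter's native protein in each class, if an antibody exists. Provisionally expect loss in the moderate class that has it, retention where it is absent, and possible escape in the strong class.
2. Before recording, stain the exact genotype with anti-GFP alongside siblings lacking GAL80. Resting GCaMP can be too dim to reveal remaining expression.
3. Identify classes by independent markers, and examine axons as well as the peripheral cell bodies.
4. If the strong class persists, try a second GAL80 copy or one specific to that class, then stain again.

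Assign the signal to the third class only if it alone remains labelled. Otherwise, describe the response as mixed.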